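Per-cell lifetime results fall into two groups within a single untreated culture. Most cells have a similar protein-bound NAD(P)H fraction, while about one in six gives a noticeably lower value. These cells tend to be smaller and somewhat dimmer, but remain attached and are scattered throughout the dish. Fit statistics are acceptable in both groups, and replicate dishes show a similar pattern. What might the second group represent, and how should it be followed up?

The likeliest explanation is ordinary variation in cell size and cycle stage, particularly recently divided cells. The nucleus is dimmer and has a lower bound NAD(P)H fraction than mitochondria-rich cytoplasm, so a small cell with proportionally more nucleus can show all these features without a different metabolism. The next candidates are a fitting bias in dim cells, where sparse pixel decays may underrepresent the slow, bound component, and a distinct metabolic state, such as slowly cycling or more glycolytic cells. Stressed cells or a second cell type are less likely, although the latter moves up the list in a primary culture.

Start with the data you have. If your values are averages of pixel fits, first refit one pooled decay per cell with the same masks. If the dim cells rise to join the rest, suspect the fitting. Next, redraw the masks to exclude nuclei and edge pixels, pool each cell's cytoplasmic photons, and refit. If the groups merge only now, geometry explains the split. Not every fitting method is biased at low counts, so check yours: thin the bright cells' data to the dim cells' counts, with comparable background, and see whether their values drop in your original analysis. Acceptable fit statistics do not exclude this bias, because sparse decays are easy to fit. Two clusters on a background-corrected phasor plot would support a real difference, since phasors need no fit and tend to be steadier per cell than fitted fractions.

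If the split survives, image a gridded dish and follow the same cells by transmitted light for 24 to 48 hours, repeating the lifetime measurement occasionally. Newborn cells should appear as sister pairs, then grow and join the main group. Quiescent cells should persist without dividing, while dying cells will shrink or detach. Finish with EdU and a DNA stain, plus an identity marker if the culture could be mixed. Add stains only after the last lifetime image, especially Hoechst, which overlaps NAD(P)H emission.

To test metabolism directly, measure the same cells before and after about 1 µM each of rotenone and antimycin A. A smaller fall in bound fraction in the minority would suggest less reliance on respiration.

Meanwhile, report each group's proportion and median per dish, since a treatment could shift the overall average simply by changing the mix.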